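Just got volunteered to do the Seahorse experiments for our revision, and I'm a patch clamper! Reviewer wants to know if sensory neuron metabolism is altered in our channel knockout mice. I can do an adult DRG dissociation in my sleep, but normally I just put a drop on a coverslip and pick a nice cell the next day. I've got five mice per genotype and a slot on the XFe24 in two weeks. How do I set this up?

Use your usual dissociation and run a Mito Stress Test the next day. Spin through 15% BSA to remove myelin and debris. Borrow instrument time next week for a spare wild-type mouse, testing roughly 5,000, 10,000 and 20,000 neurons per well and 0.5 to 2 µM FCCP.

You probably won't need purification, since the large neurons can dominate both respiration and acidification in overnight rat cultures. Mice may differ, so in your pilot, wash the weakly adherent neurons off uncoated sister wells soon after plating. Assay and count the remaining cells, then scale to the mixed wells' non-neuronal counts. Enrich only if that share could explain a genotype difference.

Collect ganglia from all levels. Seed in 100 µL on poly-D-lysine and laminin, topping up after an hour or two. Four blanks leave 20 wells, so I'd split the mice over two days, with both genotypes on each plate and three or four wells per mouse. With only one run, use duplicates.

Hydrate the cartridge overnight at 37°C without CO2. Wash cells gently into 500 µL XF DMEM, pH 7.4, with 10 mM glucose, 1 mM pyruvate and 2 mM glutamine, then incubate for 45 to 60 minutes without CO2. Take three readings at baseline and after each injection: 1.5 µM oligomycin, your best FCCP dose, then 0.5 µM each of rotenone and antimycin A (all final concentrations).

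Afterward, fix and stain for beta III tubulin to normalize to neuron number, checking that glial numbers match between genotypes. Report basal, ATP-linked and maximal respiration plus acidification rate, with mouse as your n.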